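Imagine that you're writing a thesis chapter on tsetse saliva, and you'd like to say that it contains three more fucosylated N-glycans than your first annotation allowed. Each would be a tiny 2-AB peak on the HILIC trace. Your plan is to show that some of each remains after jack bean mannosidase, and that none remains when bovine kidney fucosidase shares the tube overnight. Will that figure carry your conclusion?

It won't. Minor glycans in this saliva do just that with a terminal GlcNAc and no fucose at all, probably because the fucosidase carries a trace of β-N-acetylglucosaminidase. So take a fresh aliquot, give it glucosaminidase alone, and run it beside an undigested control. If your peak goes, it ends in GlcNAc. Could it have fucose as well? Yes, which is why you also need the mass of the undigested glycan. Look for fucose's 146 daltons in the composition, and claim only the peaks that have it.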